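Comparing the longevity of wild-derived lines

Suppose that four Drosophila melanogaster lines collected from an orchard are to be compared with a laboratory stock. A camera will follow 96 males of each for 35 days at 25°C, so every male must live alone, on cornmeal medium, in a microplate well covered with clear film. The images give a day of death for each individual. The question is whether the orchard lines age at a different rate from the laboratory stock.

The most important decision is how long a fly stays in one plate. Judged by appetite, a week seems safe. However, water from the medium condenses inside the well, and the merging drops appear to cause accidental deaths. One stock may tolerate this while another dies early and is wrongly labelled fast-ageing. Choosing 24- or 48-well plates to keep food moist does not rescue survival and may worsen it in old flies.

1. Dispense about 170 µL of medium per well of a 96-well plate, and seal only once it is cool and its surface is dry.
2. Move all five stocks to new plates every 2–3 days. Aspirate each male through a cross cut in the film, without anesthesia, and preserve his well position.
3. Keep temperature uniform with circulating fans and even lighting.
4. Note droplets and wet or stuck bodies at every move.

If this is too much work, run fewer plates. The advice rests on males of a few strains, and it does not guarantee a full lifespan. Before adopting longer intervals, test every stock on both schedules for all 35 days, alongside ordinary vials.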